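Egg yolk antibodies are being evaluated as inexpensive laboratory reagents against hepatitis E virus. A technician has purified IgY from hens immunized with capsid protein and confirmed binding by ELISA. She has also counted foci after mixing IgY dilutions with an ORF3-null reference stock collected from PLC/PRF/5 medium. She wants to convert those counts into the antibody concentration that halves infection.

Fitting the counts directly assumes exposed capsids, but PLC/PRF/5 cells envelop this virus even without ORF3. Let e be the shielded fraction of infectious particles and s(c) the survival of exposed particles at antibody concentration c. Relative focus counts then follow

F(c) = e + (1 − e)s(c).

When e exceeds one half, no concentration halves infection. Measuring s(c) requires driving e toward zero. Therefore, treat with 1% sodium deoxycholate for 2 hours at 37°C, retain the virus by 50 kDa ultrafiltration, check toxicity and retitrate. Verify exposure with known positive serum against treated and mock-treated stock before retesting the IgY.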